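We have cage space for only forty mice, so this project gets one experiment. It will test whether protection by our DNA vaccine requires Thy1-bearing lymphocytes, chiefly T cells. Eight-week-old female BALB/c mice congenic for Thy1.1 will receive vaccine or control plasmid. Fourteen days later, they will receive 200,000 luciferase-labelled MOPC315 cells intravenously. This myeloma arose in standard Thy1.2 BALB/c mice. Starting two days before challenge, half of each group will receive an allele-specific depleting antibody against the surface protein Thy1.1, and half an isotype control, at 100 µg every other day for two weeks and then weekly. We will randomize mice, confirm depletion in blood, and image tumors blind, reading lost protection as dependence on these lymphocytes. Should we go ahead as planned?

The antibody must remove host lymphocytes without directly attacking the tumor, or tumor burden would become hard to interpret. Can it bind MOPC315? The line arose in Thy1.2 mice, so any Thy1 it expresses is the other allele. An antibody specific for Thy1.1 should leave it alone, and a growing tumor will not soak up the dose.

Is there enough antibody for the host cells? A 100 µg dose of IgG contains about 400 trillion molecules. Roughly 100 million T cells carrying a few hundred thousand Thy1 molecules each offer a few tens of trillions of sites. That gives around a tenfold excess per injection, repeated every other day. Once most targets are gone, weekly dosing should keep pace with new cells, and the blood measurements will show whether it does. Some natural killer and other innate lymphocytes may also disappear, but the question is explicitly about Thy1-bearing lymphocytes, so the interpretation allows for that.

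Could the allele mismatch or luciferase provoke rejection and imitate protection? The Thy1 alleles differ by one amino acid, and plasma cell tumors generally express little Thy1, so I expect that effect to be small. More decisively, vaccinated and control mice receive identical cells. The two control-plasmid groups will show how much depletion changes tumor growth without vaccination, allowing background immunity to be separated from the vaccine effect.

Are ten mice per group enough? If log tumor signal has a standard deviation of about half a tenfold step, the difference between two groups has a standard error near 0.22. Comparing protection with and without depletion raises that to about 0.32. Losing tenfold protection would therefore register at roughly three standard errors. Subtle partial dependence could be missed, but the large loss being tested should be visible.

I am fairly confident that these forty mice can answer the question as posed, and I would run the experiment as planned.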